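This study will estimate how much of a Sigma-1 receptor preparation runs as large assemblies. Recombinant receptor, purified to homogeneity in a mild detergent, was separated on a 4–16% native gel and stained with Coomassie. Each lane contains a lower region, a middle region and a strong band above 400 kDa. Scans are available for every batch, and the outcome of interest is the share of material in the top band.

A top band is suspect when heavily loaded RIPA lysate is immunoblotted, because the antibody can give native-gel signal that persists in knockout cells. Here the receptor is the only protein present and is stained directly, so that background cannot arise. We will therefore count all three regions. After subtracting the local gel baseline from unsaturated scans, we will calculate top/(top + middle + lower) for each lane and report the mean and spread across batches. These fractions will describe the preparation in this detergent.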